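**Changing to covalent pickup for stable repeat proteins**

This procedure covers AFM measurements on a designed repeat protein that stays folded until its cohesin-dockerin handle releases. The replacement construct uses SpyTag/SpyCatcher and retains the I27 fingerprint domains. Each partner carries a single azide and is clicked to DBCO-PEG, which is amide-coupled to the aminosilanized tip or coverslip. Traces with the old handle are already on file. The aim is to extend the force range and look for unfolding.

1. **Make the switch, and allow for higher detachment forces.** Covalent pickup removes the reversible bond that ended the earlier pulls. It can backfire when a very strong reversible handle is replaced on fresh maleimide-thiol anchors. There, repeated pulls are thought to strengthen the anchors by ring hydrolysis, a benefit that a tether pulled once misses. These proteins are attached through click and amide bonds, with no maleimide-thiol adduct at either end, so that concern does not apply.

2. **Prepare the tip and coverslip normally.** Use the protein's usual buffer, with no alkaline soak or conditioning pulls. There is no succinimide ring in the anchors to open, and unnecessary alkali could destabilize the sample.

3. **Calibrate the cantilever and run a pilot.** Check that the final peaks fit within the detector's linear range. Change the range or lever only if they do not. The weakest remaining link now sets the ceiling, and its strength has to be measured.

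4. **Move to fresh spots and watch the pickup rate.** Covalent capture uses up binding partners on the tip, so replace the tip when events become scarce.

5. **Select single tethers by the I27 pattern.** Parallel tethers share the load and exaggerate strength, while nonspecific contacts may never load the repeat protein.

6. **Compare old and new data at matched loading rates.** For each trace, multiply retraction speed by the slope of force against piezo displacement immediately before detachment. Matching matters because rupture force depends on how quickly load rises. Quote medians and upper percentiles, since the maximum depends on how many traces were collected.

7. **Report what the tethers demonstrate.** If the repeat protein unfolds, give its force distribution and contour length increment. If it remains folded, state the forces reached, because its behavior beyond them is untested.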